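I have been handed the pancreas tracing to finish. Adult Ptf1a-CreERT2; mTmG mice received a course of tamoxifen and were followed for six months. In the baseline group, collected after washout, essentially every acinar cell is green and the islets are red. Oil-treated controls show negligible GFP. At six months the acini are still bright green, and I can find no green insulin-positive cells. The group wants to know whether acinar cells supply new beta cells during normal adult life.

I am about to report a missing fate, so I should ask whether the parent cells could have escaped labeling. That happens when Cre activity is limited, as after a brief pulse. Two Rosa26 reporters can then differ more than tenfold in recombination, and the less efficient one can miss real descendants while glowing elsewhere. In that situation I would compare reporters in littermates first.

Here, though, essentially every acinar cell was green at baseline. Recombination is already near saturation in the population I care about, and a more sensitive reporter would have almost nothing left to mark. Any beta cell descended from those cells would inherit the switched allele. I will keep mTmG and score the tissue we have.

I will sample sections throughout each pancreas, stain for insulin, and divide GFP-positive beta cells by all beta cells counted in each mouse. Confocal stacks will resolve green acinar membranes pressed against islet edges. If the count stays at background, I will report no detectable acinar contribution over six months, along with the number of cells examined.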